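Why does a signal in the right place convince me so easily? I have been reading about LC3B, a protein whose attachment to lipid is scored as a faster gel band. A soluble intermediate can run there too, inflating the apparent product until the membranes are spun down and measured separately.

Protein sizing columns have a related weakness. An assembly of six subunits can elute like one of four, because shape and dissociation affect elution along with mass. In each case, one coordinate lets something else pass for the expected answer.

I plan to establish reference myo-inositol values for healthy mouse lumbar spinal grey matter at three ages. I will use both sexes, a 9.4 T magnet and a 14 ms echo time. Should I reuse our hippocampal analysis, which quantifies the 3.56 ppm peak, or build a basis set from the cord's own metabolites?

Reuse would make position my only evidence, and whatever shares it would join my total. Glycine is my soluble intermediate, and the hippocampal assignment is my expected subunit count. My reference values would run high. I cannot spin anything down, so the fit must do the separating.

I will build the cord basis. Glycine appears to dominate here, at roughly 0.8 relative to creatine against 0.45 for myo-inositol, so even a rise in autoimmune encephalomyelitis need not mean gliosis. I will include both, fit to 4.2 ppm, and accept Cramér-Rao bounds up to about 15%. Where myo-inositol mostly fails, I will give no reference value.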